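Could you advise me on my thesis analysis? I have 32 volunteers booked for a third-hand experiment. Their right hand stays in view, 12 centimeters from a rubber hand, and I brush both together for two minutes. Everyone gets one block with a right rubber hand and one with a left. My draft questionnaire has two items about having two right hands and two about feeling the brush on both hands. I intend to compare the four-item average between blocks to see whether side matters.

Split that average before you begin. With their own hand in view, your volunteers may feel double touch about equally with either model, even while owning the left one less. Half your items could therefore dilute the effect enough to hide it.

Add "The rubber hand felt like part of my body" and make it your primary outcome. Your current ownership items could drop simply because a left model cannot be called a right hand, so report them separately.

Counterbalance the blocks, then run a paired t-test on the primary ratings. Your sample is reasonable for the moderate effect you should expect, although confirmation through skin conductance responses to threat would need around fifty people.

Keep touch secondary, and don't conclude that your control failed if it stays high. To show that ownership falls further, subtract each volunteer's right-minus-left touch difference from their ownership difference and test against zero. Support for unchanged touch is still thin, so make that claim only after an equivalence test with bounds you set now.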